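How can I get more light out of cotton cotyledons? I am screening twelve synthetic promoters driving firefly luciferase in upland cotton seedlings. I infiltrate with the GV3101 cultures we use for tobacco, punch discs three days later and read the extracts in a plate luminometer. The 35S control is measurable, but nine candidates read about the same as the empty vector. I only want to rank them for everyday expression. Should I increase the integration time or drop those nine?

Move the whole panel, controls included, into Agrobacterium LBA4404. In cotton cotyledons, expect roughly ten times the transient expression you get with GV3101, and four times what EHA105 would give. Longer integration reduces counting noise, but it collects more background along with the signal. Your nine candidates may simply be underexpressed.

Resuspend each culture to an OD600 of 0.8–1.0 in half-strength MS, pH 5.8, with 3% sucrose and 165 µM acetosyringone. Degas briefly and add 0.01% Tween 20. Use an intron-containing reporter, read at least three seedlings per promoter, and subtract a promoterless control carried by LBA4404. The ratios rest on limited GUS evidence and the additives were tuned for EHA105, so first check one dim candidate in your old and new strains.

The price of the extra light is more wound-responsive transcription, which Silwet L-77 also provokes. If any design contains W-boxes or other defense elements, infection could inflate its rank. Repeat those comparisons entirely in EHA105 with 0.01% Tween 20 before picking a winner.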